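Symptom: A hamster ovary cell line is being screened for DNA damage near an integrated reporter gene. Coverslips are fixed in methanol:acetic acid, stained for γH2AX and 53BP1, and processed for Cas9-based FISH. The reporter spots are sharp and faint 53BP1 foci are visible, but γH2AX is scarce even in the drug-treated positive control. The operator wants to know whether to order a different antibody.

Suspect histone extraction by the acid, which residual 53BP1 does not rule out. Start again with fresh cells, using methanol alone for 5 minutes at −20°C. Block and finish both antibody incubations. Only then apply 1:1 methanol:acetic acid for 20 minutes at −20°C, wash and continue to FISH. Finished staining tolerates acid, so omit formaldehyde, which probably impedes Cas9. Expect normal focus numbers, possibly with poorer contrast and lower colocalization. This remedy has not worked uniformly across labs, so confirm it against methanol-only counts in mildly damaged cells.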